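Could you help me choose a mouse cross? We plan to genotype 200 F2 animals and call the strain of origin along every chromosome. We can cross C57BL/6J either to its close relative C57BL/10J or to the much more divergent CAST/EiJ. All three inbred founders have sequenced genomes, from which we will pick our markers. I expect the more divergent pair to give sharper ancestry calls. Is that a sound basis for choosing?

It is. Divergence is a poor guide to expected accuracy when MOSAIC infers unobserved human sources through present-day stand-ins. There you would also consult Rst, which describes how differently those donor panels relate to each source.

Your founders are sequenced, so there are no stand-ins or inferred sources. Each fixed difference marks ancestry directly, and a more divergent pair offers more such markers and fewer uninformative stretches. Cross C57BL/6J with CAST/EiJ, choose evenly spaced sites at which they differ, and call ancestry with your usual F2 pipeline.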